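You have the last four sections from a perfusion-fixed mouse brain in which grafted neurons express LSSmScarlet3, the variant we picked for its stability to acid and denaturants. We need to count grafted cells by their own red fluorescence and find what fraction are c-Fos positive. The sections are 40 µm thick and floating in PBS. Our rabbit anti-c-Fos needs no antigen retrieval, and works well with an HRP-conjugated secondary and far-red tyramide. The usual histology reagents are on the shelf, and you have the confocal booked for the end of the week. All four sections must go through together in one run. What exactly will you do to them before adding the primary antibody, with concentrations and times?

These four sections are irreplaceable, and the denominator of the count depends on native red fluorescence surviving. The antibody needs no retrieval, so there is no reason for heat. What remains is permeabilisation, blocking and the peroxide quench that normally precedes tyramide detection.

The quench needs thought. Stability to acid and denaturants describes how well the protein stays folded and fluorescent under those conditions, and says little about oxidation of its chromophore. I do not know that peroxide would damage LSSmScarlet3, but any loss would remove the dimmest cells from the count, and there is no spare section for a trial. Methanol would add another unnecessary risk.

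What would omitting the quench cost? Perfusion should have removed most red blood cells, the main source of peroxidase-like activity in brain. Some blood or inflammatory cells may remain along the graft track, but I am scoring nuclear signal inside red neurons in confocal stacks, so vessels and neighbouring macrophages should be distinguishable. That background is a smaller and more recognisable problem than missing cells. The tyramide reaction itself uses peroxide, but briefly and at around a hundredth or less of a quenching concentration.

Triton should not extract a fixed protein or disturb its fold, and it is needed for access to nuclei through 40 µm of tissue. Biotin blocking is irrelevant with a directly conjugated secondary. Borohydride could reduce the chromophore, and autofluorescence is unlikely to justify it.

I will wash all four sections three times for ten minutes in PBS, permeabilise for thirty minutes in PBS with 0.3% Triton X-100, and block for one hour in the same buffer with 5% normal serum from the secondary's host species, all at room temperature with gentle rocking. They will then go straight into primary antibody, with no peroxide quench. My two precautions are to keep them dark and to use azide-free buffers so that the HRP is not inhibited later. I am fairly confident this will preserve the red cells and leave c-Fos clearly scorable.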